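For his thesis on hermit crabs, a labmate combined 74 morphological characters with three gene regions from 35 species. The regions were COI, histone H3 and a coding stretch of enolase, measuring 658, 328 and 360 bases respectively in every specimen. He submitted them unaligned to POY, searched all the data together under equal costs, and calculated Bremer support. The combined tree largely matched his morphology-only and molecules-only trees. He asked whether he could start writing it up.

All three regions encode proteins, and none varies in length. Their positions correspond codon by codon, so POY has practically no room to improve a tree's score by moving nucleotides.

Agreement with morphology deserves suspicion when length-variable sequences, typically ribosomal RNA, are aligned during the combined search. There, alternative gap placements let the alignment bend toward the morphological tree and conceal conflict. The remedy in that case is to fix structurally homologous sites and optimize only the ambiguous remainder. These crab genes have no expanding stems or variable loops to partition, and that work would serve no purpose.

He can write up the analysis he ran. An ordinary glance at the implied alignment will confirm that the reading frames remain intact. He should present the combined tree with its Bremer values, state the costs and weights, and show the separate trees alongside it. The agreement between genes and morphology can be reported as a feature of the data, with any differing nodes described in the usual way.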